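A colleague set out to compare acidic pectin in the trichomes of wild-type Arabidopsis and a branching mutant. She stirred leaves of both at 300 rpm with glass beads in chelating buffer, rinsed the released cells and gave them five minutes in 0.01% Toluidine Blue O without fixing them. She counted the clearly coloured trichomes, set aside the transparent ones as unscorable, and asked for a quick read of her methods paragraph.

She should repeat the staining for about an hour and include every trichome in the total. Five minutes is enough after vortexing, but stirring leaves most cells faint at that stage, although they turn pink-purple later. The likely, unproven reason is that undamaged cells are less permeable. By discarding transparent cells, she may have compared only the injured ones, while calling them negative would understate pectin. Since the minimum time is not established, she should sample both genotypes at 5, 30, 60 and 120 minutes and use one time where both have plateaued.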